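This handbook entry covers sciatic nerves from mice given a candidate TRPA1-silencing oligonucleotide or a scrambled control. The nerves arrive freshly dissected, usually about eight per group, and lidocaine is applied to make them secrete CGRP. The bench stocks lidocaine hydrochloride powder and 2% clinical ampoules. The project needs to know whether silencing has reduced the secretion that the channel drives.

1. Gas synthetic interstitial fluid (SIF, 1.5 mM calcium) with carbogen. The channel-driven response needs external calcium.
2. **Prepare 10 mM lidocaine**, using 27.1 mg anhydrous hydrochloride per 10 mL SIF, and verify pH 7.4. This step matters most. Here, eliminating TRPA1 removes upwards of nine tenths of release. At 30 mM, control release declines and channel-independent secretion, partly supplied by internal calcium stores, disguises successful silencing. Never apply the ampoules neat, as they contain about 74 mM.
3. Wash nerves for 30 minutes at 32°C so that baseline release settles.
4. Transfer them through SIF, SIF, lidocaine and SIF, allowing five minutes each at 32°C. Do not restimulate, because responses can desensitise.
5. Run the ELISA and calculate fraction 3 minus fraction 2 to remove resting secretion. Compare treatments by Mann–Whitney test, expecting a smaller reduction if silencing is incomplete.
6. Try any spare nerves in calcium-free SIF. Surviving release suggests a route other than influx. Check any new concentration this way too, because the changeover point is unknown.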